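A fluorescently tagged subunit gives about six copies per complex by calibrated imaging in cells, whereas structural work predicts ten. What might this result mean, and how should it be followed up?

Undercounting is the likeliest explanation, so six doesn't yet contradict ten. Often only 60 to 80% of fluorescent proteins are mature and fluorescent, which could explain the gap unless your standard has the same dark fraction. Next comes dilution by untagged subunit, from an unedited allele, the endogenous gene or tag cleavage. The tag could also hinder incorporation, or lower the subunit's abundance even at its native locus, which may leave sites empty if supply is limiting. Finally, cells may really contain partial complexes, with the structure representing full occupancy.

I would first blot with an antibody against the subunit itself. Include the untagged parent to see whether the fusion is scarcer, and normalise to total protein, since binding partners can fall with it. If there is untagged protein in the tagged cells, tag every allele, or change the linker if it is being cleaved. Then count a known standard carrying the same fluorophore in the same cell type, with matched depth and settings. Homozygously tagged Nup96, at 32 copies per nuclear pore, works well in human cells. If it also reads 40% low, correct your calibration. Use the first frame from fresh fields to minimise bleaching.

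If the standard reads correctly, move the tag to the other terminus and check that the fusion has normal abundance and function. A higher count would implicate the original tag.

Should six survive those checks, examine the distribution and count a second subunit, since a mixture of full and partial complexes can average six. Confirm with untagged material, by quantitative mass spectrometry or mass photometry, before proposing a different stoichiometry.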